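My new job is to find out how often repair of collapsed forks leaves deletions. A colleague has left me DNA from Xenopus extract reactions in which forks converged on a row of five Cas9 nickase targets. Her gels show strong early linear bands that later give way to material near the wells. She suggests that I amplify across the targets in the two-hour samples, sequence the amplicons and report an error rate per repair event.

An error rate per repair event requires finished repair, and I have no evidence of that yet. A row of five Cas9 targets can prevent detectable completion, perhaps because the protein stays on the DNA. Broken molecules still turn into large products, so the shifting bands cannot reassure me. My PCR might mostly amplify unbroken daughters and make repair look wonderfully accurate.

If the question concerns Cas9 specifically, I need fresh reactions with one target, a nuclease-dead control and around six replicates to handle the scatter. Otherwise, I can nick between tet operators with Nb.BsmI, gel-purify the circles and keep the nicks open with Tet repressor. That gives efficient collapse and repair, but whole repeats are often lost, so its deletion rate would describe that array.

Before sequencing, I will calculate collapse from early linear and circular monomers as f = 2L/(L + C). The labeled fragment spanning the site, normalized to a control fragment and the no-collapse reaction, must exceed 1 − f/2 after allowing for replication efficiency. That excess will also help me estimate how many molecules were actually repaired.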